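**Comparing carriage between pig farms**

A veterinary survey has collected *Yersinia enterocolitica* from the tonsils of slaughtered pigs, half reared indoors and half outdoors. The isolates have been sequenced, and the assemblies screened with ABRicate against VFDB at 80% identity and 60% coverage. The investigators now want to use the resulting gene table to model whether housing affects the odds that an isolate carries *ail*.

The outcome variable must be verified before any model is fitted. At these settings, the screen can miss *ail* in every *Y. enterocolitica* carrier, making both housing systems look free of it. It can meanwhile detect other virulence genes and *Y. pseudotuberculosis ail*, so neither validates a negative. The likely, though untested, cause is a database reference from another species that is too divergent to match.

Check the source of your installed reference. Most importantly, screen a known *Y. enterocolitica* carrier, such as a biotype 4 genome, with identical settings. If it yields no hit, the survey's negatives are uninformative.

Next, annotate the assemblies with Bakta and align candidates to *Y. enterocolitica* Ail, since relatives such as OmpX can receive similar labels. Use cutoffs that separate known carriers from non-carriers, and revisit isolates that have *ystA* or virulence plasmid genes but no *ail*.

Fit the model to the confirmed calls, allowing for clustering by farm. Report the methods, database version, thresholds and control results. Until then, carriage is undetermined.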